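When a reactive sugar couples poorly to an alcohol through phosphate, it is tempting to call the sugar unusable. The fault can lie with the solvent, pyridine, which displaces the activated phosphorus group. Bulkier lutidine hinders that attack. Anything supplied in overwhelming excess can become a reactant, whatever its intended job.

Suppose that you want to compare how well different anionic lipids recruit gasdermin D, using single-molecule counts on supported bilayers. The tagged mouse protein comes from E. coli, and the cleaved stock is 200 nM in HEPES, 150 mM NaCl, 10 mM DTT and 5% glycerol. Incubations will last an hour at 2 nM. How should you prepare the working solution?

A concentrated storage additive can persist at an appreciable concentration after dilution, so its side reactions may remain important. Here DTT is the counterpart of pyridine. Even plain diluent leaves 100 µM, which might depress counts and make a useful lipid appear ineffective.

At 1 mM, DTT can suppress stable membrane association of nanomolar gasdermin D, and no lower dose is known to be safe. TCEP and 2-mercaptoethanol can act similarly, so substitution is no remedy here. The mechanism is unresolved and other groups' results vary, so verify the effect locally.

1. Exchange the stock into neutral HEPES-buffered saline without reductant, and dilute in the same buffer.
2. Test for S-acylation, which bacterial protein can carry, before protecting cysteines. Block with N-ethylmaleimide, cleave with hydroxylamine, capture and immunoblot, including C192A and no-hydroxylamine controls.
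3. Run uncleaved protein and a 1 mM DTT sample on a reference membrane with 1 mol% PI(4,5)P2.
4. Compare spots per area before interpreting oligomer size.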